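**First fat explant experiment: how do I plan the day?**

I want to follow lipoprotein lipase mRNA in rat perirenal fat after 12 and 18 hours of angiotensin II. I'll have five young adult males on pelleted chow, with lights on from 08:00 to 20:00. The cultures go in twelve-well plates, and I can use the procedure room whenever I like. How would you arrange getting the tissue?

**Best answer**

You have timed the treatment but left the period before it unspecified. Feeding, light and waiting all put cells into states that can persist after the surroundings change. Fermentation workers meet this when yeast kept waiting longer in slow culture goes on to need more sugar just to maintain itself. Nobody knows why, but the waiting has to be controlled.

For you, that earlier period is spent inside the rat. Choose its endpoint badly and both treatment durations could miss a real decrease. The suitable hours are a matter of observation: suppression appears in fat taken six or twelve hours after lights-on, and is undetectable at lights-on or mid-dark, even in fed animals. Changing levels of phospholipase C β4, which carries the inhibitory signal, probably explain this.

So reserve the room from 14:00. Don't compromise on 10:00 or 11:00, which are untested and nearer the unresponsive time. Keep chow in every cage, including holding cages, because a twelve-hour fast also removes the response. Log each euthanasia time, hold preincubation constant, and give every rat's tissue both vehicle and 1 µM hormone at each duration.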